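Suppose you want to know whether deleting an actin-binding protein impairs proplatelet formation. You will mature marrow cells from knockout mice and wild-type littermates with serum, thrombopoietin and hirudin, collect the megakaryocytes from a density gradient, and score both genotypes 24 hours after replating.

**Why reconsider replating in the growth medium?**

Keeping serum can cost you proplatelet-forming cells. Withdrawing it after enrichment increases their number in at least some mouse marrow cultures, even without hirudin.

**How would you confirm this locally?**

Findings vary among laboratories, so divide three independent wild-type preparations between usual and serum-free media at equal density and thrombopoietin. After 24 hours, count live megakaryocytes and those bearing proplatelets.

**What decides the medium?**

Require good survival and increases in both count and percentage. If you get those, assay both genotypes without serum.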